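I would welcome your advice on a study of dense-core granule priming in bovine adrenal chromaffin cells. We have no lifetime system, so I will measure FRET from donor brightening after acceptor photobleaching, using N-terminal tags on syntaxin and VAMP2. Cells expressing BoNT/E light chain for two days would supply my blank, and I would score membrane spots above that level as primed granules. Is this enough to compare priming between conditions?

Use donor-only cells, bleached identically, as your blank. In dissociated cortical neurons, boutons keep almost half their binding with this pair after BoNT/E, even though release is blocked. Chromaffin cells may do likewise, so check.

Calculate efficiency as 1 − (donor before bleaching / donor after) for donor-only, treated and untreated cells, matching acceptor levels in the last two. Confirm cleavage by immunostaining. Report any treated excess over donor-only as toxin-resistant FRET, leaving its composition open. Score priming with a secretion assay, such as the capacitance burst.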